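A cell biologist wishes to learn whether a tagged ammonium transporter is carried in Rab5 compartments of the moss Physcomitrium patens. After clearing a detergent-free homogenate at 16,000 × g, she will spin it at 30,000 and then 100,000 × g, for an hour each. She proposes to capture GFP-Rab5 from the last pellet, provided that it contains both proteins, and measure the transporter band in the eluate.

A crude band reflects all sedimented cargo, T. An eluate band reflects T × f, where f is the share captured with the bait. Thus T alone cannot rank pellets, whatever makes f vary. Indeed, tagged Phytophthora infestans RXLR effectors from Nicotiana benthamiana appear in both pellets yet co-purify mainly from the 30,000 × g one. Moss requires its own ranking. She should capture both pellets separately, blot equal-tissue eluates together for transporter, bait and an endoplasmic reticulum marker, and take the marker-free fraction with more transporter, retaining both if yields match.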